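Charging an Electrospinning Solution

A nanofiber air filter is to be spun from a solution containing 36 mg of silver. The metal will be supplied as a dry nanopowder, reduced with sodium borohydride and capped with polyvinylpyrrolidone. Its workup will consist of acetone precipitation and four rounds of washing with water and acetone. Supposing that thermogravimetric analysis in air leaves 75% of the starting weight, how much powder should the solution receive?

The heating result shows only that at least 48 mg is needed. Silver nanopowder prepared in this manner holds on to sodium borate throughout the washes. Because the borate is not combustible, the 75% includes salt, and a 48 mg portion would fall short.

Inspect the powder by X-ray diffraction. With Cu Kα radiation, silver first diffracts near 38° 2θ, and lower peaks should be compared with the borate minerals tincalconite and borax. Where they appear, washing in water alone is the first remedy to attempt. Its thoroughness is unproven, so repeat the scan and check for aggregation and particle loss.

The dose itself must come from elemental analysis, even when no borate peaks are seen, since diffraction leaves out polymer and noncrystalline salt. Digest a weighed sample of the final powder in nitric acid, measure silver by plasma emission spectroscopy, and express it as a fraction of the sample weight. A fraction of 0.60 would require 36/0.60, or 60 mg. Charge the solution with 36 mg divided by the fraction actually measured.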